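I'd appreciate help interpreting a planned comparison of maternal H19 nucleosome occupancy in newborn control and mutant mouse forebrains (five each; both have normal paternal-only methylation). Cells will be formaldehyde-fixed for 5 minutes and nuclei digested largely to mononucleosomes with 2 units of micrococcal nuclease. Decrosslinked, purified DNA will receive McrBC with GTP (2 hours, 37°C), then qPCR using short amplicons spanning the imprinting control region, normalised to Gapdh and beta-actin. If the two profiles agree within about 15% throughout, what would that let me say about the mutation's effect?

Micrococcal nuclease leaves nucleosome-protected DNA from both alleles, and McrBC then cuts methylated DNA, enriching for the unmethylated maternal copy. Since both genotypes have normal paternal-only methylation, that selection should work equally in each.

The point to weigh is how much paternal DNA survives. McrBC needs two methylated sites, each preceded by a purine and at least roughly 40 bp apart. The control region is CpG-rich, but some 150 bp fragments will lack a suitable pair, so removal may be uneven across your amplicons.

Surviving paternal DNA would add a similar background to both groups, shrinking a maternal difference without erasing it. Even with no removal, where the alleles contribute equally, losing a maternal nucleosome would halve the signal, and a 15% difference overall would correspond to roughly 30% on the maternal copy. Where maternal occupancy is normally low, small changes would be harder to see, but gaining a well-occupied nucleosome would still stand out. Hiding a large change would require an opposite paternal change at each affected position, which is implausible.

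Provided the five animals in each group agree reasonably closely, you could say that the mutation causes no substantial change in maternal nucleosome occupancy across the H19 control region in newborn forebrain, at the resolution of your amplicons. Report the 15% as the agreement between the measured profiles, with confidence intervals.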